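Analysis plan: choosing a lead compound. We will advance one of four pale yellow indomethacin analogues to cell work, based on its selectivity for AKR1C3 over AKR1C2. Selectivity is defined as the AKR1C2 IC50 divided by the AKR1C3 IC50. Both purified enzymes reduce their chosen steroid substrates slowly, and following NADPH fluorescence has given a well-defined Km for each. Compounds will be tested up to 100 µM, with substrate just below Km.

Ordinarily we would fit blank-subtracted fluorescence slopes, but a good Km does not validate them for inhibition. These compounds may dim NADPH while shrinking already small slopes, so blanks can fall faster than reactions. The resulting negative rates survive recalibration, which only rescales them, and either faulty IC50 would corrupt the selectivity ratio.

We will therefore stop reactions with cold acetonitrile during linear product formation, add internal standard and quantify product by GC-MS against authentic standards. Percent activity, relative to solvent controls, will be fitted to 100/[1 + ([I]/IC50)^h], with slope factor h, before ratios are calculated.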